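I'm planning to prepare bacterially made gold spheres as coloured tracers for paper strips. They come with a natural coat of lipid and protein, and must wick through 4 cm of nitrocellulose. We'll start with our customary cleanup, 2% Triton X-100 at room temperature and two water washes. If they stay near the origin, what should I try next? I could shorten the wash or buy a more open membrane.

Both options keep a surface treatment whose effect on these particles is unmeasured. A coating can lose its power to hold particles apart while remaining nearly complete, probably because some components matter much more than others. Should Triton do that to your gold, clusters would lodge in the pores, and you might reject good membranes or a good producer strain.

In bacterial selenium spheres, the milder detergent can be the worse one: Triton takes off less of the lipid-rich cap than boiling 10% SDS but can leave more aggregates. SDS may also enlarge them, inconsistently and for unknown reasons. The pattern isn't uniform across labs, and whether gold follows it needs checking.

So next I would run untreated, Triton-washed and SDS-treated (100°C, 30 minutes) portions side by side, with identical water washes. Measure the lipid, protein and carbohydrate left on each. Then assess clumping in its own right, using electron microscopy alongside light scattering, which becomes unreliable at high polydispersity. Run the best-dispersed preparation on your present strips, and change membrane only if that also stalls.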